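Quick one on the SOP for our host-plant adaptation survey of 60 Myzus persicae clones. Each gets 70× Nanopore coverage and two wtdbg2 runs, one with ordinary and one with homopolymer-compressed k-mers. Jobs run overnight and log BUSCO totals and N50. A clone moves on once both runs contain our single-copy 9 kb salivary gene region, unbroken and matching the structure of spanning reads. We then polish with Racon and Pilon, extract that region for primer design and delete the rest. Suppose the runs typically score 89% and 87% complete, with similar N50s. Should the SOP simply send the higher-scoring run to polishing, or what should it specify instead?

It helps to start with what you keep, which is one 9 kb region per clone. BUSCO estimates how completely an assembly recovers conserved genes across the genome. Scores of 89% and 87% can hide different sets of missing genes, so choosing by the total could discard something useful in a study of gene content. Here the rest of the genome is deleted anyway, so that loss costs you nothing.

Could the higher-scoring run have a worse copy of your region? A break, collapse or misjoin would matter, because polishing generally cannot repair large structural mistakes. However, a clone advances only when both runs contain the region unbroken and in agreement with spanning reads. Both candidates have therefore passed the relevant test before you compare scores. The region is also single-copy, which leaves little room for picking the wrong member of a gene family.

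Next, consider individual bases, since primers depend on those. Unpolished Nanopore assemblies contain small insertions and deletions that lower BUSCO scores, and a two-point lead could shrink or reverse after polishing. But either draft would be corrected with the same reads, and with 70× coverage followed by Racon and Pilon, the two should end up practically equivalent in this region. Homopolymer compression changes how reads are matched during assembly, without leaving the output sequence compressed. Heterozygous sites belong to the aphid clone, so switching runs would not remove them. Polishing both or merging them would add work across 60 clones with little prospect of changing a primer.

Yes, have the SOP send the run with the higher BUSCO completeness to polishing once both pass your existing region check. I am confident that this simple, reproducible rule is sufficient for your primer design.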